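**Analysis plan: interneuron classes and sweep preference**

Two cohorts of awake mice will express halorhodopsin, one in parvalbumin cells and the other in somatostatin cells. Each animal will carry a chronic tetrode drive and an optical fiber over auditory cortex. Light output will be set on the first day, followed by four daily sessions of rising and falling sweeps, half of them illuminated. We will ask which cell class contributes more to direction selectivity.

A quick comparison at maximum power could mistake a disrupted cohort for an unimportant cell class. Excessive suppression can eliminate sound responses and leave cortex irreversibly bursty, so first-day calibration could compromise all later trials, illuminated or not.

We will therefore record spontaneous and evoked activity before any exposure. Brief pulses in silence will start dim and stop increasing at the first clear rise in population firing. Cohorts will be matched on 100 × (on − off)/off, provisionally within 25–100%, because equal brightness does not ensure equal suppression.

The outcome is the light-induced change in |U − D|/(U + D). U and D are upward and downward responses after subtracting each condition's own 200 ms presound baseline, with negatives set to zero.

Because the risk is unquantified and findings vary between laboratories, we will check each animal's light-off rate, burstiness, and evoked responses against its unexposed baseline after calibration and every session. Nulls following persistent shifts will be reported as unresolved and retested in unexposed animals. Nulls in stable animals will not exclude a contribution, since suppression is partial.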